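To detect a sulfated sugar polymer in diatom cultures, people digest it with specific enzymes. I read that merely concentrating the medium can leave them with no signal, possibly because other retained polymers inhibit digestion. They purify first, and spike negatives with pure polymer.

My other reading concerned parasite PCR on cat faeces. Inhibitors survive DNA extraction and can turn infected animals into negatives. A solvent wash helps, and added control DNA exposes what inhibition remains. Both methods need proof that the target is detectable in its actual surroundings.

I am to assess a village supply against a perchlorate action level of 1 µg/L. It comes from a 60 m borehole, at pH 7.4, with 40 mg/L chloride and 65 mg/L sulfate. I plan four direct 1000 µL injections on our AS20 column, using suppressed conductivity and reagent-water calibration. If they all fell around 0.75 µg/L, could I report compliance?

My calibration says nothing about those surroundings, and interference would lower every replicate alike. Where the biologists have inhibitors, I have major anions, whose tailing peak can deform perchlorate's. I could confidently clear a supply that is over the line.

Water this ordinary can give readings 30–50% low near 1 µg/L, and the deficit widens with more volume or less perchlorate. Published experience is mixed, so I'll test our system. Like the biologists I'll spike, but specifically at 1 µg/L in similar perchlorate-free water, since a generous addition would understate the loss. I'll divide my result by the recovery at 1000 µL. Any recovery below 75% would make it a probable exceedance, which I'll send for confirmation by mass spectrometry.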